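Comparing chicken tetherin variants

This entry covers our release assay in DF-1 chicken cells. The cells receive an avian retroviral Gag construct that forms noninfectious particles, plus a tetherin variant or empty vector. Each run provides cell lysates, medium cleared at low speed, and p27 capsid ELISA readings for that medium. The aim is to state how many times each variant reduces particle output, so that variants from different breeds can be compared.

Base the comparison on pelleted p27. Tetherin need not retain free antigen, which may make up most of the signal once particle output is low. With HIV-1 p24, an apparent effect of five- to eightfold can correspond to a few dozenfold in pellets. Evidence varies between laboratories, so use these steps to find out whether our system behaves that way.

1. Set aside an aliquot of every cleared medium. This input is the reference for recovery.
2. Centrifuge equal volumes at 23,000 g for three hours, keeping both pellet and supernatant. This separates particles from free p27 and is the step that matters most. Ultracentrifugation through 20% sucrose is an alternative with less soluble carryover.
3. Assay all three samples and convert concentrations to amounts, scaling the input to the volume spun. Resuspension changes the volume, so concentrations alone mislead.
4. Check that pellet plus supernatant matches input. Losing a small pellet makes a variant look too potent.
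5. Calculate f = pellet p27 / input p27 for every condition, because restriction itself may lower f. Where the values are similar, the medium ratio is adequate.
6. Report vector pellet p27 / variant pellet p27, normalizing each to cellular Gag so that poor expression is not scored as restriction. Before normalization, this equals the medium ratio × f(vector) / f(variant). It reflects particle numbers only if Gag per particle is comparable.
7. Immunoblot serial dilutions of the vector pellet beside each variant pellet. The dilution that matches gives a second estimate. Inspect Gag cleavage too, because many ELISAs underread the precursor.

For old runs with no medium left, record the fold change in supernatant p27 and note that the particle effect is probably at least that large, possibly several times larger. Do not derive a percentage of particles retained, since the free share is unknown.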